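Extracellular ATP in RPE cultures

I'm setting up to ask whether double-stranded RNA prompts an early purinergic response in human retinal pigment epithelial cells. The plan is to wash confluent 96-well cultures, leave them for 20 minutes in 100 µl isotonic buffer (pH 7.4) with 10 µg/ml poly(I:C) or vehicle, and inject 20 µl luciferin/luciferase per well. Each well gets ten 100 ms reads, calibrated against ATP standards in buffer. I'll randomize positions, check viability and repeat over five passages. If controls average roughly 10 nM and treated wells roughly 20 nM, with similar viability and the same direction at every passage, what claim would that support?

The obvious reading is that poly(I:C) rapidly raises extracellular ATP. Leakage could mimic a response, since rupture of roughly 1% of cells might supply 10 nM and escape a viability check. However, that damage would have to be specific to treatment. Untransfected poly(I:C) at this dose is unlikely to break membranes within 20 minutes, as any killing generally takes hours, and both groups share the washing and injection. Randomized positions and agreement across five passages also argue against plate effects or chance. The straightforward claim therefore holds: poly(I:C) roughly doubles bath ATP in these RPE cultures within 20 minutes, consistent with an early purinergic response to double-stranded RNA.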